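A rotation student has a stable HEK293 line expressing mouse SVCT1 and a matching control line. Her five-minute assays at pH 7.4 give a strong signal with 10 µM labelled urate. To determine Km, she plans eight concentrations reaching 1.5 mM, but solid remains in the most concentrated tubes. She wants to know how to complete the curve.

1. Most people would first drop the highest concentrations, rejecting pH 10 as too damaging. What does that miss?

Alkali dissolves the urate, and SVCT1's five-minute uptake remains about equal to that at pH 7.4.

2. Shouldn't dianion formation halve uptake?

That assumes transport follows bulk monoanion concentration. Expect roughly full activity, although the reason is unknown.

3. What should she do?

Evidence is sparse, so she should compare mock-subtracted tracer uptake at both pH values with sodium matched. If uptake agrees and cells remain intact, she can measure and report kinetics at pH 10.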